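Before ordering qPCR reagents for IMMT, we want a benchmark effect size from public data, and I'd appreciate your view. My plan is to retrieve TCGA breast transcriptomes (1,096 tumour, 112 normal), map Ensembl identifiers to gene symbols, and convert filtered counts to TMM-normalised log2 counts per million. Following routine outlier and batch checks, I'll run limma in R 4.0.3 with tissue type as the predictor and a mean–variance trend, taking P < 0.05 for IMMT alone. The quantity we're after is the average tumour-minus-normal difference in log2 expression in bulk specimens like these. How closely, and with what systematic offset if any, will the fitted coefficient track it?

With tissue type as the only predictor and normal as the reference level, the limma coefficient is the mean log2 CPM of the tumours minus that of the normals. Empirical Bayes moderation with a mean–variance trend adjusts the standard error and P value but leaves that coefficient untouched. IMMT is well expressed, so filtering and the small count added before taking logs should have negligible effects. TMM corrects for depth and library composition, expressing IMMT relative to the broadly unchanged majority of genes.

Could having roughly ten tumours per normal distort the difference? For that to happen, a group's expected mean would have to depend on how many samples it contains, and it doesn't. Each mean is estimated from its own group, so the extra tumours simply make one of them more precise. Imbalance can make the pooled standard error somewhat too large or too small if the variances differ, which could move a borderline P value, but it does not shift the effect size you want.

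Precision is set mainly by the 112 normals. The standard error is approximately the within-group standard deviation multiplied by √(1/1,096 + 1/112), which is about 0.10. Assuming, as a rough illustration, a standard deviation of 0.4–0.6 log2 units, the standard error would be 0.04–0.06, giving a 95% interval of about ±0.1. Because you chose IMMT in advance, no genome-wide correction is needed, and the estimate is not inflated by selecting a top hit.

The coefficient should therefore track the average bulk tumour-minus-normal difference with no appreciable systematic offset, to within roughly 0.1 log2 units, or about 7% in fold change. Use it, with its confidence interval, as your benchmark.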